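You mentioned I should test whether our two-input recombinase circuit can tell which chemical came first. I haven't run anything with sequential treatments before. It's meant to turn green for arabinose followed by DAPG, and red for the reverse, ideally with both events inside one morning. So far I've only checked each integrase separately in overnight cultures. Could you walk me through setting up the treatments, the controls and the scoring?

First find out how short a pulse each integrase needs, because overnight switching doesn't tell you whether a morning is enough. Using your single-integrase tests, induce for 0.5, 1, 2 and 4 hours, then wash and plate. Start with the concentrations that worked overnight, or with 0.2% arabinose and 25 µM DAPG. Choose the shortest pulse that switches about 90% of cells, since cells that miss the first input can record the second as first. If the pulses won't fit in a morning, repeat the time course at a few higher concentrations that leave growth normal. A dose that suffices overnight may not switch fastest, though more won't help if induction is already saturated. Avoid glucose during induction because it represses the arabinose promoter.

For the order experiment, dilute overnight cultures from three colonies 1:100 into selective medium and grow at 37°C to an OD600 of about 0.2. Give the first pulse, pellet, wash twice, and resuspend in warm medium. Allow 30 minutes without inducer, then give the second pulse and wash again. Dilute as needed to keep the cells growing exponentially. Two 90-minute pulses take about four hours with handling, plus the initial growth, so start early.

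Alongside both orders, run no inducer, each inducer alone in each time slot, and both together. Give every tube the same washes and DAPG solvent. The untreated sample measures leak, the single inputs reveal crosstalk and timing effects, and simultaneous treatment shows which integrase wins a tie. Also plate a sample between pulses, so you can trace a failure to its step.

To score, plate several dilutions on inducer-free selective agar and count about 200 colonies per sample as green, red, mixed or dark. Give red extra time to mature. Flow cytometry after several hours of recovery is better for many samples, with nonfluorescent and single-color controls to set the gates. Confirm a few colonies of each class by junction PCR.

Success means the expected color dominates each order in all three replicates. Many dark colonies suggest pulses are too short or too weak, while wrong or mixed colors suggest incomplete first switching or carryover. In either case, try six-hour pulses with overnight growth between them to test the logic separately from the speed.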